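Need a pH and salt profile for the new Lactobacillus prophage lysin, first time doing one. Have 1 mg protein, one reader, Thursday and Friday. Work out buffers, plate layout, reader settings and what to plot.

Run pH on Thursday and salt on Friday by turbidity reduction, which should take well under half your protein. Start a culture in MRS on Wednesday, subculture each morning and harvest at OD600 0.5. Wash twice in water to remove acid and resuspend so wells start near 0.8.

Use one mixed buffer, 20 mM each of acetate, MES, HEPES and CHES final, at pH 4, 4.5, 5, 5.5, 6, 7, 8 and 9. Make 2× stocks and balance ionic strength with NaCl. Expect a mildly acidic optimum. On Friday, use 20 mM of the appropriate single buffer at the best pH with 0, 25, 50, 100, 150, 200, 300 and 500 mM NaCl.

First titrate enzyme twofold from 1 µM at pH 5.5 and choose a dose that halves the OD in about 15 minutes. Give each condition a row, with enzyme in columns 1 to 3 and enzyme-free controls in 4 to 6, since autolysis varies with pH and salt. Repeat in columns 7 to 12 with an independent culture.

Combine 100 µL buffer and 80 µL cells, then add 20 µL enzyme by multichannel and seal. Immediately read OD600 every 30 seconds at 37 °C, shaking between reads. Allow at least three hours, stopping sooner only if every condition has finished clearing, because an unfavourable buffer can delay lysis and look inactive in a short run.

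Subtract each control slope from the steepest linear slope, and plot percentage of maximum against pH and NaCl, showing both cultures. If curves start flat, plot that lag separately. Report wells that never clear as no lysis within that time and dose.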